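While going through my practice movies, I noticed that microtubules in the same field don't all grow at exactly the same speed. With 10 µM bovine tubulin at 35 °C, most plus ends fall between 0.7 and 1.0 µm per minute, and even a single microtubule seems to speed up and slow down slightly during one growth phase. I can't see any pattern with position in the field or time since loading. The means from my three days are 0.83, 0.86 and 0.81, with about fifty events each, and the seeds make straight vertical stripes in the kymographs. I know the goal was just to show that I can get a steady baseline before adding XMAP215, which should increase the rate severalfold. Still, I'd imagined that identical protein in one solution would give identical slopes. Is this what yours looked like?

What you describe is what a good baseline normally looks like. A spread of 0.7 to 1.0 µm per minute is reasonable under those conditions, and your daily means all fall within about 3% of their average. The vertical seeds show that drift is negligible, and the lack of a trend with position or time argues against uneven temperature or deteriorating tubulin.

Identical protein doesn't give identical slopes because growth is the small difference between many random arrivals and departures of subunits. The tip also changes shape as some protofilaments run ahead of others, which probably contributes to the faster and slower stretches. Placing a line on a pixelated kymograph adds a little more scatter, especially for short events.

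Keep fitting one average slope per growth phase, and report the baseline as 0.83 ± 0.03 µm per minute (mean and SD of three days). You're ready to add XMAP215, and a severalfold increase will stand well clear of this spread. Run a tubulin-only chamber each day with the same volume of XMAP215 storage buffer, since added salt or glycerol can shift the rate, and image every one to two seconds to follow the faster ends comfortably.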